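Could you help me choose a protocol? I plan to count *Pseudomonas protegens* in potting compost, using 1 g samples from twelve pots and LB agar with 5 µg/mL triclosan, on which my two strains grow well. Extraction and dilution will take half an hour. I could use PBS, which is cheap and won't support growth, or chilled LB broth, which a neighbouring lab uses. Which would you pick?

Your options give the cells different experiences immediately before a demanding test. A state acquired during deprivation can persist, and being alive is no guarantee of performing normally. Insulin-producing rat cells, for instance, remain viable through a week without serum but can lose the ability to divide when given glucocorticoids, for reasons nobody knows.

For you, the extraction is the deprivation and forming a colony on triclosan is the performance. If the buffer impairs it, you'll underestimate survival in compost and might discard the better strain.

I'd pick chilled LB. In *P. aeruginosa*, about 30 minutes in PBS can markedly lower counts on this agar although the cells remain viable, while LB handling preserves recovery in pure cultures. The loss is unexplained, strain-dependent and apparently density-dependent. I can only suspect it in your species, so put three independent cultures of each strain through both liquids and plate on LB with and without triclosan. Look for a selective-to-plain ratio near one, then check recovery from spiked compost and background from unspiked compost. If LB passes, use it for every wash and dilution, working quickly to limit growth.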